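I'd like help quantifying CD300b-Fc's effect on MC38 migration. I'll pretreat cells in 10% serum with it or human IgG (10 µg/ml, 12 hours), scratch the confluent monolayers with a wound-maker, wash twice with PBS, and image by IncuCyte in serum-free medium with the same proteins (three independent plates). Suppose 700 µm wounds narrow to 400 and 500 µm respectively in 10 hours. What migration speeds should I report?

I imagine being an MC38 cell in this well. I spend twelve hours in serum with CD300b-Fc or IgG and end up crowded by neighbours. Then those on one side are torn away, two brief washes remove debris and serum, and the same protein returns. I spread into the gap and start crawling. Ten hours without serum should leave me viable and motile, and still exposed to the treatment while I am measured.

Might I fill the gap by dividing instead? If I had already committed to a cycle in serum, I could finish it, so division will not stop entirely. But the treated wound closes an extra 100 µm, or 50 µm per edge. If a band roughly 200 µm deep feeds each edge, growth alone would need to add about 25 percent more area there than in controls. With a doubling time of very roughly 18 to 24 hours, even unrestricted growth adds only about 30 to 50 percent in ten hours. Confluence and serum withdrawal reduce that in both groups, and dividing initially just gives me two smaller daughters. The pretreatment could alter density somewhat, but both monolayers start confluent. Proliferation is therefore unlikely to account for 50 percent more closure, and similar starting densities and few mitoses in the images would support that.

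The remaining point is geometry. I advance from one side while other cells advance from the opposite side, so each front covers half the change in width. With CD300b-Fc that is (700 − 400)/2 = 150 µm, and with IgG it is (700 − 500)/2 = 100 µm.

I would report mean wound-edge migration speeds of 15 µm/h for CD300b-Fc and 10 µm/h for IgG, a 1.5-fold increase over ten hours, with the spread across the three plates. The corresponding gap-closure rates are 30 and 20 µm/h, so state which definition you use.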